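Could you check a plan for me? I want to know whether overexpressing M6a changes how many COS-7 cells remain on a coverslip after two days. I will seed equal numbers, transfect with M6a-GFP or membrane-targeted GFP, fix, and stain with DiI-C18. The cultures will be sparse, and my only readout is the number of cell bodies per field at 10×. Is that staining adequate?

A hasty analysis of these coverslips could understate the number and length of protrusions, because DiI labels M6a-induced tubules only partly in fixed cells. Anyone measuring those structures should trace the GFP in both groups and check that fixation preserves them.

Your readout, however, is cell bodies. DiI shows those well, and a cell counts once whether or not its tubule tips take up dye. Your plan can stay as it is.

Fix all coverslips together, stain with DiI at 1 µg/ml in PBS, and wash them equally gently so that handling does not dislodge more cells from one group. Choose field positions in advance and keep the imaging settings constant. Hide the group names while counting, and use one rule for bodies that cross the edge of the image. Average the fields within each coverslip, then repeat with independent transfections, noting the fraction of green cells each time.

Go ahead with DiI and compare cell bodies per unit area between the two groups.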